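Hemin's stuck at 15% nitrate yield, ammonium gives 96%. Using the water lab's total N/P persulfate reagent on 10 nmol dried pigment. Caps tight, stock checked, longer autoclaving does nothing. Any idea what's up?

My best bet is too little base. Combined N/P reagents are designed to lose their alkalinity as the persulfate decomposes, and porphyrins seem to need strongly alkaline conditions to convert fully. Ammonium oxidises easily, so it misses this problem. Longer autoclaving adds nothing because the persulfate is spent.

Add about 1 mL of fresh 0.05 M potassium persulfate in 0.5 M NaOH (1.35 g and 2.0 g per 100 mL) to the film. Autoclave for an hour at 121 °C and confirm that it finishes alkaline. This can digest even dried vanadyl porphyrin, but an iron complex may differ, so check your yield.

Residual solvent could also be consuming the oxidant, especially if your stock was in DMSO. The hemin itself needs only about 1 µmol of persulfate, so a microlitre of solvent far outweighs it. The other possibilities are that the film isn't dissolving or the ring is resisting oxidation.

One run should separate these. Compare dried films with hemin freshly dissolved from the solid in minimal 0.1 M NaOH, using both reagents, and add ammonium to an extra film in your current reagent. Improvement with the new reagent points to alkalinity, improvement with predissolving points to solubility, and poor ammonium recovery points to solvent.

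If everything stays low, give the dissolved pigment about six hours of UV in quartz tubes before the persulfate. Keep that step for real samples until yield and δ15N agree with and without it. Carry blanks throughout, and don't trust δ15N until recovery reaches about 90%.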